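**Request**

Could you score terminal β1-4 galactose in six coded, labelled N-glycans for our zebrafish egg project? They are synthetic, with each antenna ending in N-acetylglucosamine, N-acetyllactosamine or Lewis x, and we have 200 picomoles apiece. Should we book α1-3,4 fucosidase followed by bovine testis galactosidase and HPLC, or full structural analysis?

**Reply**

One recognition reagent will be judging several variants, and any lacking the feature it needs would read as blank. An antibody against fly Mmp1 misses one splice form that way, probably because its binding site is missing.

With natural zebrafish egg glycans, the troublesome variant is galactose attached β1-4 to galactose, which withstands the galactosidase and stops fucose removal. Your synthetic endings include no such cap, and these are structures on which the ordinary sequence works.

Book the digests. We will apply fucosidase first to expose Lewis x galactose, then galactosidase, with our routine controls. A shift at the second step means terminal β1-4 galactose is present, and no shift means it is absent.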